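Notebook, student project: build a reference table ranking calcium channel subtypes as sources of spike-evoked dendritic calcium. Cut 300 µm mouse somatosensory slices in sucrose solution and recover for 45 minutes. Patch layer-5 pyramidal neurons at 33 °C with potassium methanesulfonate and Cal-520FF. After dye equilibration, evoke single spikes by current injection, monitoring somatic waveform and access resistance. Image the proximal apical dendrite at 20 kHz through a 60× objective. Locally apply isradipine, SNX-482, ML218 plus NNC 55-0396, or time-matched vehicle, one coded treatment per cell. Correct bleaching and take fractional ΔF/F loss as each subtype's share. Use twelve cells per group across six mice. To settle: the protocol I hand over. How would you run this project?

Let's follow a spike into the dendrite. It opens calcium channels, and the entering calcium activates nearby potassium channels that help end the spike. Calcium entry therefore depends on a waveform that it also shapes. Fractional loss equals a subtype's share only if the remaining channels see the same voltage after we apply the drug.

That assumption is vulnerable here. Removing one calcium source can weaken BK activation, broaden the dendritic spike and admit more calcium through other subtypes, though not every lab finds this effect. SNX-482 also blocks Kv4 potassium channels, which restrain backpropagation, so it could remove R-type entry while increasing entry elsewhere. A real contributor could then appear negligible or even negative. Because application is local, the somatic spike may look normal throughout, and vehicle cannot reveal the problem.

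The spike also opens N-type and P/Q-type channels, which none of our treatments targets. We cannot assign them the leftover signal, since the losses need not add up to one.

Other worries are weaker. Low-affinity Cal-520FF is unlikely to saturate or buffer heavily during one spike. Equilibration limits loading drift, while bleaching correction and time-matched vehicle address illumination and rundown. Imaging at 20 kHz costs photons per frame, but lets us inspect the rising phase for prolonged influx.

I am fairly confident that the table risks misranking subtypes, though unsure by how much this close to the soma. I would hand over the protocol with two changes. First, we record the spike at the imaging site before and after each drug in a subset of cells, using dendritic patching or voltage imaging. Entries become net drug effects, read as approximate contributions only where that waveform holds steady. Second, we add ω-conotoxin GVIA and ω-agatoxin IVA groups under the same rule, so the table covers the missing subtypes.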